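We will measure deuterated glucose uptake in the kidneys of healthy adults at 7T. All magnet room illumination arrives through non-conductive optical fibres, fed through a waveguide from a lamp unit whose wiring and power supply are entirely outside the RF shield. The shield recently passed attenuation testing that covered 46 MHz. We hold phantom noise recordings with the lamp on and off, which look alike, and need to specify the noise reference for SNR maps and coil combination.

The noise reference will be an ordinary prescan, with the lamp operated from its normal control.

Lighting becomes a concern when drivers or supplies stay energised after switch-off and can reach the coil, either from inside the shield or along wires entering it. Their interference can then appear in both lit and dark recordings, and only a breaker-off reference exposes it. Here, the lighting system brings nothing but light into the room. Its electronics are outside a shield verified at the deuterium frequency, and the fibres conduct no current. Breaker isolation would remove no source from the enclosure, so it will not be added.

For each participant, we will close the RF door and acquire noise without transmitting, using the imaging gain and bandwidth. We will inspect each channel's spectrum and estimate standard deviations and channel covariance, which will supply the coil weights and SNR scaling. Calibration phantoms will be scanned under the same room conditions. An unusually noisy prescan will prompt the usual inspection of the door seal and any powered equipment in the room.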